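Adding calcium to a seaweed extract is supposed to bring down alginate, a gelling polysaccharide, so that you can weigh your yield. But other material comes down too, and after a mild extraction the pellet can greatly exceed the alginate in it. Whenever a collecting step is unselective, naming the catch after one ingredient overstates that ingredient.

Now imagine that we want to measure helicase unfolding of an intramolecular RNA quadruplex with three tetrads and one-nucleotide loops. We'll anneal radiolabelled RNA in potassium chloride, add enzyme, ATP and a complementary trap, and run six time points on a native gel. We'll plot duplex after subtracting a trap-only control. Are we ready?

Ask yourselves what our collecting step selects for. It recognises a sequence, whatever structure that sequence came from, so every source lands in one total. The trap is our calcium, the duplex is our pellet, and the extra material is RNA released from quadruplexes built of several strands. Our estimate could run high, and the control won't rescue it, because the enzyme drives that release too.

Here the comparison breaks down. You can analyse a pellet's sugars, but these duplexes are identical, so you must watch what gets used up.

All the product can come from intermolecular quadruplex while the intramolecular fold sits intact. So measure all three bands: typically intramolecular fastest, duplex next and intermolecular slowest. Confirm them with RNA alone, a duplex marker and a lithium annealing. Divide each by the lane total, and calculate unfolding as the proportional fall in the intramolecular fraction, compared with trap alone. If that fraction stays level, report no detectable intramolecular unfolding, however dark the duplex becomes.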